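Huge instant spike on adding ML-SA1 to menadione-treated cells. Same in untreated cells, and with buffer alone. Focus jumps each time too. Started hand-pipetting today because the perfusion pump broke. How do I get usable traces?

That spike is almost certainly an addition artefact, since buffer alone causes it. The pipetting is probably moving the dish or coverslip, and the jet may also trigger real calcium entry through shear.

1. Clamp the dish, remove the lid beforehand, and turn on hardware focus lock if you have it. Brace your hand and keep the tip from touching the chamber.
2. Add gently down the wall, far from the field, over 5 to 10 seconds. Try 100 µL of 5× ML-SA1 into 400 µL, for 10 to 20 µM final.
3. Match temperature, DMSO and menadione between the addition and the bath, so that only the agonist changes.
4. Practise with vehicle on spare cells until the trace stays flat. Then record a minute of baseline, a vehicle addition and ML-SA1 in each dish, finishing with ionomycin.

To see what is still wrong, replay the images. Blurring or displacement with an instant step means movement, whereas a rise that decays over seconds in sharply focused cells suggests shear. Fura-2 ratios reduce the former but won't remove the latter.

If pipetting still disturbs them, use gravity perfusion from a raised syringe barrel at about 1 mL/min, with suction for outflow.

I'd repeat today's dishes rather than subtract the buffer trace, because the artefact varies between additions and overlaps the early ML-SA1 response.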